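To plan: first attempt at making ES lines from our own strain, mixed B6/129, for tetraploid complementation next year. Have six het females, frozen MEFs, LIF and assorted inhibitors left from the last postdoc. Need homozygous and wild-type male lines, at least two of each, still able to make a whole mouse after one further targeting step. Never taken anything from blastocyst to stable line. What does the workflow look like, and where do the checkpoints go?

I'd derive from het by het blastocysts on feeders in 2i/LIF, then reduce MEK inhibition promptly, because prolonged exposure erodes the imprints and chromosome stability that tetraploid complementation needs. Only one embryo in eight is a male of each desired genotype, so aim for 40 to 50 blastocysts, which may take more than your six females.

- Before mating, line up het males, confirm that the MEFs are inactivated and mycoplasma-free, and buy fresh LIF and any inhibitors of uncertain age. Practise on wild-type embryos.
- Flush at E3.5 and plate one blastocyst per feeder well in knockout DMEM with 15% serum replacement, the usual supplements, 1,000 U/ml LIF, 1 µM PD0325901 and 3 µM CHIR99021. Leave them undisturbed for 48 hours.
- At five to seven days, pick and trypsinise each outgrowth onto fresh feeders, quenching with serum. Expect lines from at least half.
- Once colonies are established, move to 15% ES-tested serum with LIF on feeders, splitting every two to three days. If they differentiate, keep CHIR99021 and use about 0.2 µM PD0325901.
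- Genotype and sex by PCR at passage two or three, after removing feeders, whose DNA can give false wild-type and Y bands. Freeze at least five vials per line by passage five.
- Test for mycoplasma and count 20 to 30 spreads, looking for at least 70 to 80% with 40 chromosomes. Use shallow sequencing to catch trisomy 8 or 11 and Y loss, and check Meg3 expression and methylation at H19 and the IG-DMR.
- Test three or four lines per genotype by tetraploid complementation before targeting, since mixed-background lines vary and only live pups prove competence.
- Target the best at low passage, repeat the checks, and inject two or three subclones each.

Allow about three months to reach checked banks. If no line gives pups, try eight-cell injection or conventional chimeras and breed from those.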